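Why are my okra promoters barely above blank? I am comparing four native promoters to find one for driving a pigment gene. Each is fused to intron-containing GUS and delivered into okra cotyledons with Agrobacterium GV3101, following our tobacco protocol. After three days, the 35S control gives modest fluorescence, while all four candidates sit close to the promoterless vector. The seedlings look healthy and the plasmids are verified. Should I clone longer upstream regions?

Most people would reclone or add Silwet L-77, but test the bacterial strain first. Longer fragments will not fix poor delivery, and Silwet can switch on wound-responsive genes.

The strain effect can be large. In upland cotton cotyledons, expect LBA4404 to give roughly ten times the GUS activity of GV3101 and four times that of EHA105, making it the first choice for faint signals. It also provokes the most wound transcription, so EHA105 with 0.01% Tween 20 is the compromise when stress matters. The evidence is limited, and in some species LBA4404 barely works, so okra needs its own comparison.

Put 35S, one candidate and the promoterless vector into all three strains. Inoculate at least three seedlings per combination at a matched OD600 of 0.8–1.0. Measure 4-MU per minute per milligram of protein, subtracting each strain's own promoterless value. Also measure an okra wound-responsive transcript against a stable reference gene in inoculated and untreated plants.

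Then run all four candidates in whichever strain clears background with an acceptable wound response.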